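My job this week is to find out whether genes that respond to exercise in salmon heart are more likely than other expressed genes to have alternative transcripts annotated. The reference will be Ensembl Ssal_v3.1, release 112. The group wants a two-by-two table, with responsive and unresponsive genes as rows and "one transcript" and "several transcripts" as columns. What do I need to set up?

The only boundary in this table lies between one transcript and two. That matters because counts in this salmon release stop at ten, and I have to read a ten as "ten or more". If I were averaging counts or drawing their distribution, I would need to examine the tail of the unfiltered annotation and report how much of each group reached that value.

Here, though, a gene listed with ten goes under "several", and it would go there with twelve or thirty as well. Nothing missing above ten can change any of my four cells, so I have no reason to drop those genes or give them a separate column.

I need distinct transcript IDs per gene from the full GTF, joined to the differential expression results. My unresponsive row should contain only genes that passed the same filters and could have been called significant. I'll put "annotated" in the column headings, since that is what the group is asking about.

I'll keep every tested gene, build the table as requested, and compare the two proportions in the ordinary way.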